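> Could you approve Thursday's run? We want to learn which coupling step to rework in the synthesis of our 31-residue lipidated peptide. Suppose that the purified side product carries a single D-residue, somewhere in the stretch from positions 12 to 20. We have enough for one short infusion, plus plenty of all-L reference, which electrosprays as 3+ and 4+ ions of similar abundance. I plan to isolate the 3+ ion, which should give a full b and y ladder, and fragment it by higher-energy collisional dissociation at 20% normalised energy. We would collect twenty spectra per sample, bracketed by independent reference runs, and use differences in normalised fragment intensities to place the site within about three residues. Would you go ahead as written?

Epimers give fragments of identical mass, so localisation rests entirely on intensity changes occurring near the inverted residue. A full ladder guarantees coverage, but it does not establish that locality, and the all-L reference cannot test it.

Instrument drift and random scatter are lesser concerns, since bracketing references and twenty spectra address them. Uncertainty over the collision energy can be settled beforehand with the plentiful reference. Neither problem threatens the interpretation as much as a reproducible difference at the wrong position.

Such a difference has a plausible mechanism. A 31-residue peptide carrying only three protons can remain compact, with its charges held at basic sites and solvated by distant backbone carbonyls. One D-residue could alter that fold, changing where protons become available and hence which bonds break along much of the chain. Normalisation would spread the effect further, because a gain in one strong fragment lowers the share of all the others. The run could then distinguish the epimers convincingly while pointing to the wrong coupling.

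The case for 3+ is that collisional heating may erase the fold before cleavage, and that lower charge states often discriminate stereoisomers better. However, 20% is gentle activation, and discrimination arising from the overall fold is of little use for localisation. In the 4+ ion, greater repulsion should favour an extended chain and a more mobile proton, making cleavage more dependent on local geometry. This is a physical expectation, uncertain without the sequence, but it moderately favours 4+. Similar abundance means that ion costs little in signal, and its ladder needs to cover only the region around positions 12 to 20.

Thursday's run should go ahead with a changed acquisition. The single infusion should alternate between 4+ and 3+, with 4+ as the primary localisation data and both recorded identically in the bracketing references. A compact cluster of changes in 4+ should nominate the site, while scattered changes in 3+ should not override it. Rework of a coupling should begin once the corresponding synthetic D-epimer reproduces the recorded pattern.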